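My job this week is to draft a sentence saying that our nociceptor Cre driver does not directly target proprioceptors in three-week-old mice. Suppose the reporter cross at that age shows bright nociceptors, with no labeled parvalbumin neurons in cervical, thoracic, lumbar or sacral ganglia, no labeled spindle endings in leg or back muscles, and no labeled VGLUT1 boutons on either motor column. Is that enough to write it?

I would hesitate if the evidence came only from legs and lumbar ganglia. In mice, Trpv1-Cre reaches some proprioceptors that serve back muscles and contact the median motor column, and a limb survey can miss them. But this map includes thoracic ganglia, back spindles and median column boutons, all at our study age. The bright nociceptors show that the reporter works. Those are the observations my claim needs, so I will write that the driver shows no detectable recombination in proprioceptors at three weeks and send the draft on.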